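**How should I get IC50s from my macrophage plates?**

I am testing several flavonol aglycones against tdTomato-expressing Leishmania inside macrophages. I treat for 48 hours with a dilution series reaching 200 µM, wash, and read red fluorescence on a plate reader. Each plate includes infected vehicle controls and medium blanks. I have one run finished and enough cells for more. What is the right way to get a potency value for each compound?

**Best answer**

A curve fitted straight to those readings could make your compounds look weaker than they are, or even inactive. Although flavonols fluoresce mainly green, at tens of micromolar they can add red signal that passes for living parasites. Washing may not remove it, and medium blanks miss compound retained by cells.

**Get these IC50s by counting stained amastigotes.**

1. Choose the endpoint from an untreated time course. A 48-hour treatment is reasonable, but signal can fade after the second day of infection.
2. Infect and treat chamber slides alongside your next plates, including vehicle and miltefosine controls.
3. Fix, stain with Giemsa or Diff-Quik, and count amastigotes in 200–500 macrophages per culture under oil immersion.
4. Calculate the infection index as percentage of macrophages infected × mean amastigotes per infected macrophage.
5. Calculate inhibition as 100 × (1 − treated index/vehicle index), and fit the IC50 by nonlinear regression.
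6. On the plates, read washed, uninfected macrophages treated at every concentration. Flag doses where their background exceeds vehicle variation, or where infected wells brighten as the dose rises.
7. At unflagged doses only, calculate 100 × (1 − treated signal/vehicle signal) from background-corrected readings. Fit a fluorescence IC50 only if those doses bracket 50%. Otherwise, just report their inhibition values beside the counted IC50.
8. Check that both readouts agree for miltefosine. That validates the reporter, though it cannot clear your flavonols.
9. Measure macrophage toxicity over the same exposure and report CC50/IC50. A ratio near or below 1 suggests possible host damage behind the effect.

The evidence on thresholds is thin, so establish them for your cells and filters. The suspected cause, spectral overlap from cell-associated flavonols with a free 3-hydroxyl group, is unproven. Subtracting dose-matched cell blanks might help, but trust that correction only once it agrees with counts.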